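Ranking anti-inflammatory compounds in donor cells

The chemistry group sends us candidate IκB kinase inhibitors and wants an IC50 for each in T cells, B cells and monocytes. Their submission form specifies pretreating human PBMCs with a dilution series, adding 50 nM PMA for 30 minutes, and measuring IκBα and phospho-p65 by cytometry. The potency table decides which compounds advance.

The sole stimulus is PMA, which gives an assay window in essentially all T and B cells but no dependable one in monocytes.

1. Keep PMA alone for lymphocyte curves. Protein kinase C drives this early signal without the ionomycin used in cytokine assays.
2. Check that the whole T cell peak shifts in inhibitor-free wells. A large unmoved subset calls for checking reagent, temperature and fixation before fitting anything.
3. Analyze entire lineage gates. Discarding IκBα-high T cells as natural nonresponders would remove the very cells the compound protected and understate its potency.
4. Run monocyte curves with 100 ng/mL ultrapure LPS for 30 minutes, because normalizing to a negligible PMA response magnifies noise. Label the stimulus in the table.
5. Calculate percent inhibition as 100 × (S − D)/(S − V), using each lineage's median fluorescence with stimulus alone (S), stimulus plus drug (D) and vehicle (V). Fit this against concentration for each marker.
6. Pilot the windows before committing compounds, since these patterns have been checked in few donors.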